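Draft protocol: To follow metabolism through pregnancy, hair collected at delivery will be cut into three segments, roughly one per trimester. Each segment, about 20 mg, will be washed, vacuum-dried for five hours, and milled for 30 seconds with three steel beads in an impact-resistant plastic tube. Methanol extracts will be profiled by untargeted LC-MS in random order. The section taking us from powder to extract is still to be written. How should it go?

Comments: Before filling that gap, consider the state of the container once hard objects have been hurled around inside it. A polymer surface can be covered in scratches without ever cracking, and it then releases contaminants readily into organic liquids.

The obvious way to finish your draft is to pipette methanol onto the powder where it lies. That would extract the bead-worn wall along with the hair, impact-resistant or not. The background would rise, and weak metabolite signals could be suppressed, so a real change between trimesters might go unseen. Blank filtering would remove the added features without recovering the missing ones.

The powder should therefore leave the milling tube while it is still dry. You'll lose some, but that is a loss you can measure. I suggest this wording:

1. Tare a clean microcentrifuge tube for each segment.
2. Transfer the dry powder without the beads. Do not scrape the milling tube or rinse it into the sample.
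3. Record the mass transferred.
4. Add 1 mL of methanol, sonicate in an ice bath for one hour, centrifuge, and take a fixed volume of supernatant.
5. Carry blanks through milling and a mock transfer, and discard features below three times their blank intensity.
6. Divide each remaining intensity by the mass from step 3, and not by the segment's starting mass.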